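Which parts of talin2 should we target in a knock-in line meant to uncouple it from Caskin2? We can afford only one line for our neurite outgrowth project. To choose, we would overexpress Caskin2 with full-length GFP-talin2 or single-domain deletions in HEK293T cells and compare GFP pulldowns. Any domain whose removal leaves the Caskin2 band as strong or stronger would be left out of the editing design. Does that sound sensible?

Best answer: That rule could leave a working site in your line. In COS-7 overexpression pulldowns, talin1 lacking its R8 domain recovers more Caskin2, despite R8 binding it directly. Talin2 in HEK293T cells needs its own check.

Compare GFP, wild-type and each deletion against normal Caskin2 and Caskin2 missing its binding motif, residues 1183–1202. Match inputs and divide recovery by captured bait. A loss implicates the domain. Binding to the motif mutant suggests stickiness or another interface. Retained or increased motif-dependent binding means you should keep that candidate and screen fragments for more. Test each disputed domain purified and alone against both Caskin2 versions.

Reply: Does anyone know why taking away a site would increase binding?

Answer: The cause hasn't been pinned down. The deletion might open talin's self-inhibited fold and expose other sites, or leave it misfolded and sticky. Motif-dependent binding by a purified, unmutated domain proves a direct site either way. Map the sites that way first, and base your edit on that map.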